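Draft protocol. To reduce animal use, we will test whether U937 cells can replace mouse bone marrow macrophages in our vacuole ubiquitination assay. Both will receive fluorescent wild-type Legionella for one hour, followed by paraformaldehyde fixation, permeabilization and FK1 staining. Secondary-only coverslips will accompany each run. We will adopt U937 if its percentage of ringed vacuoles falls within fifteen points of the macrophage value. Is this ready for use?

Comments. The acceptance rule assumes that a positive is equally easy to see in both materials. Wherever the target also lies free around a structure, the material with more of it can lose positives into the haze.

FK1 detects polyubiquitin throughout the cytosol, and secondary-only coverslips won't reveal this because it comes from the primary antibody. Bright U937 cytosol could thus make you reject a good replacement. Both hosts usually give about 55–80% positives intact, and reports of masking in U937 conflict, so test your own stock:

1. Begin with intact cells, adding a dotA negative control for each host.
2. Inspect the cytosol at identical, unsaturated settings. If wild type and dotA are clearly distinct, proceed as drafted.
3. If background hides the wild-type rings, break both cell types gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide.
4. Remove nuclei at low speed, spin the supernatant onto coated coverslips, then fix and stain.
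5. Score at least 100 membrane-marked vacuoles per replicate, verifying that macrophages match their intact score and dotA stays negative.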